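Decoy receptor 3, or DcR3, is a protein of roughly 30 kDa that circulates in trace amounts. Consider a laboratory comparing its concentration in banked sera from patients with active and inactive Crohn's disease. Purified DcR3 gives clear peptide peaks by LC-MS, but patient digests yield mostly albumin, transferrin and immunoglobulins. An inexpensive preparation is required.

Acetonitrile depletion exploits a narrow interval, around 60–65%, in which abundant proteins are insoluble and small ones remain dissolved. That interval depends on using water as the diluent. Buffer seems protective, but its salt lowers the precipitation threshold of small proteins and can close the interval. Stopping at 50% removes albumin incompletely. Urea is omitted because it may solubilise albumin, and acetonitrile itself loosens protein structure.

Combine 80 µL each of serum and water, and mix with 240 µL of acetonitrile. Sonicate in a bath (10 minutes, 20 °C), centrifuge (10 minutes, 12,000 × g), and vacuum-dry the supernatant.

DcR3 lies near the method's upper size limit, and the interval rests on limited evidence. Verify it at the working dilution with a 45–70% series in steps of five, analysing both fractions by gel staining and immunoblot. Adopt the lowest percentage giving separation, and add water if there is none. Determine recovery from intact DcR3 spiked before and after precipitation. Prepare replicates, since individual measurements can vary by about a third.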